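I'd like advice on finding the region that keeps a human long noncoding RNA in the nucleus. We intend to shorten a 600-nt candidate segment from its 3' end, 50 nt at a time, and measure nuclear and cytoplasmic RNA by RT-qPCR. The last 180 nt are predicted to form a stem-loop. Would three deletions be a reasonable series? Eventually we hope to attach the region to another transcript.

All three cuts land inside that stem-loop. In one retroviral stability element, consecutive 3' cuts weaken activity, yet removing the entire flanking hairpin restores it. Your RNA might do likewise, so three failures would not establish a requirement.

Add two or three deeper deletions, one clearing the stem-loop, and fractionate replicates alongside intact and segment-free controls. Let the shortest version that stays nuclear define the boundary.

Since that retroviral core can fail in a new position, attach all 600 nt to your other transcript and trim only after retesting there.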